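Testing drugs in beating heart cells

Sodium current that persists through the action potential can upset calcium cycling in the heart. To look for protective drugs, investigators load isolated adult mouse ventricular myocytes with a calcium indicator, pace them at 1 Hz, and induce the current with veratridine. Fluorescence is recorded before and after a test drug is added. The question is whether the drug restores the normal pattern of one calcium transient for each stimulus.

Success depends chiefly on the veratridine dose. About 20 nmol/L can provoke unstimulated transients within minutes, whereas higher doses risk permanent hypercontracture. Channel potency suggests a hundredfold more, probably because it omits the sodium, and hence calcium, that an intact cell gains over successive beats.

Treat 20 nmol/L as a lightly tested starting point. Record continuously and count the peaks between stimuli. Use less if cells progressively shorten, and a little more if the rhythm stays regular. Test drugs only at a concentration that keeps extra events going in cells that survive every treatment.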